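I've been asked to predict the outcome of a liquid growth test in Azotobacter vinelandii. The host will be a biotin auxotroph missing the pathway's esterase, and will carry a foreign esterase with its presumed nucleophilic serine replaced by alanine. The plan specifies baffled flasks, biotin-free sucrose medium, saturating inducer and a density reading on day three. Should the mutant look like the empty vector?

This asks a tiny chemical alteration to stop a reaction completely, under conditions generous to whatever continues. Hindered reactions can get a long way with enough catalyst and time. I think of Eco72I, a restriction enzyme blocked by methylation, which for unknown reasons still cuts much of its target overnight when only one strand is methylated.

Here I'd have lots of enzyme, three days, and a product needed in traces. Induced nucleophile mutants can rescue biotin synthesis in E. coli, so I suspect these flasks may turn cloudy too, and we'd wrongly dismiss the serine. I can't know that for this enzyme and host.

I'll reply that induced growth wouldn't refute the assignment, and ask for uninduced cultures of mutant, wild type and vector. Those will decide, so long as the wild type grows and the vector doesn't. If necessary we'll add just enough inducer for the wild type. A mutant that needs more is behaving as a nucleophile mutant plausibly would.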